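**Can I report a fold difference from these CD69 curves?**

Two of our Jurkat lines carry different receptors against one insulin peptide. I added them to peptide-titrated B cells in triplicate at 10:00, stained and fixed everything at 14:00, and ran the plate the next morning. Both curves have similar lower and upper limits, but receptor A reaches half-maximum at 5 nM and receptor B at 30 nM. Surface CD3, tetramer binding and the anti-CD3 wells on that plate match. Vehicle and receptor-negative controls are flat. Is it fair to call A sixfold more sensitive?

Yes, that is the right reading of this experiment.

The thing to check with CD69 comparisons is how long the cells were stimulated. During an overnight coculture, the marker piles up towards a ceiling and the poorer receptor makes up ground, which can shrink or erase a real difference. Your cells met antigen at 10:00 and were fixed at 14:00, so they had 4 hours. Fixed cells cannot make more CD69, and waiting for the cytometer added no stimulation time.

You can therefore finish the analysis in the ordinary way.

1. Apply the same gates to both lines, keeping single Jurkat cells and excluding dead cells and B cells. A CD20-negative gate removes the latter if that marker was in your panel.
2. Take the median CD69 fluorescence for each well and subtract that line's vehicle value. Plot percentage positive too, and check that it gives the same ordering.
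3. Fit each response against log peptide concentration. Because your curves share their lower and upper limits, their midpoints represent the same response and can be compared directly.
4. Divide the concentration required by the less sensitive line by that required by the more sensitive one. Here, 30 nM divided by 5 nM gives 6.
5. Show the controls beside the curves. Matching CD3 and tetramer staining argue against unequal expression or binding. Matching anti-CD3 responses over the same interval argue against line B being generally slow.
6. Repeat on separate days, as for any quantitative result, and report the spread of the ratios. Triplicate wells describe only the variation within one plate.

In the write-up, say that receptor B required about six times as much peptide as receptor A for half-maximal CD69 induction in Jurkat cells after 4 hours. Keep the cell type and duration in that sentence, since the ratio belongs to those conditions. Your protocol can stay as it is.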